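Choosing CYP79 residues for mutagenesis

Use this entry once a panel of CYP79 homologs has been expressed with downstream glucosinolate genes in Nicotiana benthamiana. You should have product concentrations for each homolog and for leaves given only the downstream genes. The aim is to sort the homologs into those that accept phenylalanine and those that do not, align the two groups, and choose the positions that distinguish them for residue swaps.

Settle the groups before aligning anything. One weak phenylalanine user filed as a nonuser can hide the very position you are seeking.

1. **Run two controls with the panel.** Use downstream genes alone and downstream genes plus CYP79D2, which uses valine and isoleucine. Match each strain's dose and measure all products. Leaves make roughly 1 nmol/g fresh weight of benzyl glucosinolate without an added CYP79, but this can vanish when an active one is present.

2. **Tabulate unsubtracted concentrations with both controls and detection limits.** Routine blank subtraction can turn a weak user into an apparent nonuser, and extra leaves will not correct the bias.

3. **Check whether CYP79D2 lowers the background.** If so, host and enzyme contributions are not simply additive. Subtract only where background proves stable. Never use CYP79D2 as the blank, because the little evidence for suppression concerns highly active enzymes and weak homologs may suppress less.

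4. **Express attributed amounts as ranges.** For homolog mean M and no-CYP79 mean B, record max(0, M − B) to M. This spans full persistence to full loss of background. It omits sampling error and assumes the homolog does not increase host production.

5. **Keep an unresolved group out of the comparison.** A significant excess over B supports use, whereas a value equal to B could be all host or all enzyme. Suspect weak activity if a productive homolog retains the signal and a comparably active control loses it. Decide by assaying oxime formation in microsomes given phenylalanine alone.

6. **Try both aliphatic and aromatic core pathways before labeling any nonuser.** The choice can shift yields severalfold and change the leading product. Keep chain elongation genes in a separate treatment, since benzyl glucosinolate may disappear with them.

7. **Choose residues from resolved homologs only.** Record the host and pathway with each label, because the labels describe acceptance under those conditions and do not establish native function.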